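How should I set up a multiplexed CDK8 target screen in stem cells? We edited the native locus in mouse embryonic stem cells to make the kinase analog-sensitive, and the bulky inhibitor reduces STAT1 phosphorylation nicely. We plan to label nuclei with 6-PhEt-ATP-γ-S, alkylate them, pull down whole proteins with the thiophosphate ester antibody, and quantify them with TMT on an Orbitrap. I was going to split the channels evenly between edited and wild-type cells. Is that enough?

Your only validation is an inhibitor response, and all your kinase comes from the native locus. That amount can be fine for inhibition yet transfer too little thiophosphate to reveal even known substrates. Antibody enrichment and TMT both come after labeling, so neither can supply missing label.

1. Before filling any channels, express tagged analog-sensitive CDK8 in your edited cells. Check by immunoblot that total CDK8 rises, then pull down the tag and probe for cyclin C. This step matters most, and kinase without its partner is unlikely to help.
2. Plan two or more replicates of roughly 1 mg of nuclear protein. Reserve control channels for wild type plus analog and for the overexpressing line plus normal ATP.
3. Leave cells on ice for 15 minutes in 10 mM HEPES pH 7.4, 10 mM KCl, 2 mM MgCl₂ and protease inhibitors. Dounce, centrifuge through 30% sucrose for 10 minutes at 1,000 × g, and wash three times.
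4. Rotate nuclei at 30°C for two hours in 2 mL of this buffer plus 0.5 mM MnCl₂ and 100 µM analog, leaving out ATP and GTP. Pellet them.
5. Alkylate with p-nitrobenzyl mesylate and blot the controls, the plain knock-in and the overexpressing line side by side. You want an obvious increase in specific bands. Experience with this fix is limited, so let your blot decide.
6. Enrich, digest and quantify. TMT channels rarely read zero, so require clear enrichment over both controls in every replicate. Check for established targets such as STAT1.
7. Compare hits with phosphoproteomics after inhibition at normal kinase levels, because excess CDK8 may reach unnatural targets. Include a CDK8/19 inhibitor, since the paralog can hide responses. Verify priority hits with purified kinase, and do not rule out undetected proteins.

If the plain knock-in turns out to give a strong specific signal and known targets, use it without the construct.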